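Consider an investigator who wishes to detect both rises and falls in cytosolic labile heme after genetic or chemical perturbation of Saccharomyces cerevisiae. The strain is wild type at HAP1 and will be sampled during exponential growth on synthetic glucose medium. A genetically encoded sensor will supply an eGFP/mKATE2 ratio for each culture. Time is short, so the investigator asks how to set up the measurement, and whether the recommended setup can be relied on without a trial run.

The customary approach is to use HS1-M7A and assume that it starts 20-60% occupied. That assumption is borrowed from S288C derivatives, in which HAP1 is defective. With functional Hap1, M7A is often less than 10% occupied and has little room to register a fall.

Some of the advice needs no trial. The dependence on Hap1 is established, low occupancy alone does not show heme deficiency, and the reference treatments below work. Two things must be tested. One is the baseline, because M7A sometimes reaches 40% with functional Hap1 and not every background has been characterized. The other is whether the high-affinity HS1 reports decreases better, which is inferred from its resting occupancy.

First, confirm the HAP1 genotype and match it across all strains to be compared. Express M7A and HS1 in separate cultures.

Second, grow a portion of each for 14-16 hours in 500 μM succinylacetone to find R_empty.

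Third, treat another portion with 100 μg/ml digitonin, 1 mM ascorbate and 50 μM hemin for 30 minutes at 30 °C. Wash and read it to find R_full. Do not take untreated HS1 as full, because it may be unsaturated in this strain.

Fourth, read the ratio R in untreated cells, calculate (R − R_empty)/(R_full − R_empty), and repeat on another day. Report this occupancy, since a concentration would depend on assumed affinity and oxidation state. Total heme requires its own assay.

Finally, choose from the baselines. If M7A is separated from both limits by more than replicate noise, it serves in both directions. If neither sensor appears loaded, examine the calibration and total heme. If M7A is at its floor and HS1 is well loaded, which is normal for such cells, retain M7A for rises. Try HS1 for falls, and commit to it only after it has responded to partial depletion with lower doses of succinylacetone.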